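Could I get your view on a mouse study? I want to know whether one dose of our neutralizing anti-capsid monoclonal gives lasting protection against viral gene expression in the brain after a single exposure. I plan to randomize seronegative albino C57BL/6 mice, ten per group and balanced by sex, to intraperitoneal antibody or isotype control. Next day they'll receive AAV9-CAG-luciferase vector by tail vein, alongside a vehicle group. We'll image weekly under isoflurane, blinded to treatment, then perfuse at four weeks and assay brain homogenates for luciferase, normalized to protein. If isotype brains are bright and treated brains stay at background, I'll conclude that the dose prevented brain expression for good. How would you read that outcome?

The reading depends on what happens to the vector after injection. By then, intraperitoneal IgG has had a day to reach the blood, so particles will meet antibody as they enter the circulation. Poor antibody penetration into the brain hardly matters, because interception occurs before the vector crosses the endothelium. Coated particles should then be cleared and degraded, largely in the liver and spleen.

The strongest objection is that antibody might only delay expression. Mouse IgG has a half-life of roughly a week, so some could remain at your endpoint. With a replicating virus, a small surviving reservoir could rebound once antibody waned, an effect some labs have seen and others have not. Your vector lacks rep and cap, however, and cannot spread. Late expression would need intact particles to escape clearance for weeks and then reach the brain in quantity, which seems unlikely. Genomes already in nuclei are beyond the antibody's control, and four weeks is normally enough for second-strand synthesis and CAG-driven expression.

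A dark brain could also reflect immune clearance of transduced cells, but C57BL/6 mice generally sustain AAV expression, and weekly imaging should reveal a substantial rise and fall. Skull attenuation and light from peripheral tissues complicate imaging, but the perfused homogenates address both. Bright isotype brains establish that the vector and assay worked, while the vehicle group defines background.

I would go ahead as planned. If you see that outcome, I would be fairly confident that the dose durably prevented detectable brain expression from this one exposure, with little risk of later emergence. Protection against a second exposure is a separate question.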